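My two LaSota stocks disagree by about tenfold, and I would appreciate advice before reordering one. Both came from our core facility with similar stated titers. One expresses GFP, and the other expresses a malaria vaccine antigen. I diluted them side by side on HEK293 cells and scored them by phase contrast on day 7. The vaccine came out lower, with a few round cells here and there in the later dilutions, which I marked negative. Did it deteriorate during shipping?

Those plates cannot tell you yet. Scattered round cells may be all that this construct produces in infected HEK293 wells, even when its GFP counterpart is easy to read. With eight replicates and tenfold steps, eight missed wells would explain your entire gap.

Retest both stocks on adherent Vero in serum-free VP-SFM containing glutamine, where infection tends to be more obvious. Skip DF-1, which may stay visually unchanged. Put 15,000 cells in each well, and the following day swap the medium for 100 µL of each dilution with 1 µg/mL TPCK-trypsin. Mocks need trypsin too. Keep plates at 37°C, and on days 4 and 7 look for clusters of rounded cells, even small ones, or torn monolayers that mocks lack.

Find the last dilution where all wells are positive, and call its log10 reciprocal x. Add its positive fraction to all later ones to get S. Then log10(TCID50/mL) = x + S + 0.5.

Few constructs have been examined, so run HEK293 alongside, all in triplicate. If the vaccine recovers its stated titer on Vero, the assay explains the shortfall.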